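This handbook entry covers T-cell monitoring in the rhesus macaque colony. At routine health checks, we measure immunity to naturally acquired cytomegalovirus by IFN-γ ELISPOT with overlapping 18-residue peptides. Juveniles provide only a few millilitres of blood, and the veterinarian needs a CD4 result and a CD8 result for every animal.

1. Separate all PBMCs once with macaque-reactive anti-CD8 beads, because two parallel depletions need twice the blood.
2. Keep CD8 cells on the beads. Human cells handled this way roughly match CD4-depleted PBMCs without added presenting cells.
3. Measure CD4 responses in the unbound fraction, since bead capture may lose two thirds of their spots.
4. Plate 500,000 starting-PBMC equivalents per well. Give CD8 wells 3.3 µg/ml per peptide, which long peptides require, and CD4 wells 0.33 µg/ml, since the higher dose may reduce counts threefold.
5. Before routine use, titrate and compare with ordinary depletions in responding animals, because the supporting evidence is sparse and human.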